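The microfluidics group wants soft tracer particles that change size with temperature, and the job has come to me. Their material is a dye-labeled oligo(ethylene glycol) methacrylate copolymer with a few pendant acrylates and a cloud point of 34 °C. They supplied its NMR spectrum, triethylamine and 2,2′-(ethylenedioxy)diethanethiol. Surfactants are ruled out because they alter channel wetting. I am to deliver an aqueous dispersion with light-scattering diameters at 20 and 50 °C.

These tracers must hold together at 20 °C, where the free polymer is soluble. Simply heating the ingredients in water could give convincingly small aggregates that dissolve in a cool channel, probably because the collapsing chains leave the dithiol and amine outside. I will therefore precipitate all three together from tetrahydrofuran (THF).

The spectrum gives me acrylate per gram, and I need half a mole of dithiol per mole of acrylate. To polymer at 0.5 mg/mL in THF, I will add dithiol from a 1 mg/mL THF stock, then catalytic triethylamine. This goes promptly, drop by drop, into three volumes of vigorously stirred, salt-free water at 70 °C. It stays there for two hours, vented in the hood while the THF escapes.

The recipe rests on one copolymer, and our dye could change things. I will follow size and scattering intensity at 50 °C, at 20 °C and back at 50 °C. Reversible swelling means I have tracers. If the signal sinks to background, I will revisit the acrylate content and reagent loadings.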